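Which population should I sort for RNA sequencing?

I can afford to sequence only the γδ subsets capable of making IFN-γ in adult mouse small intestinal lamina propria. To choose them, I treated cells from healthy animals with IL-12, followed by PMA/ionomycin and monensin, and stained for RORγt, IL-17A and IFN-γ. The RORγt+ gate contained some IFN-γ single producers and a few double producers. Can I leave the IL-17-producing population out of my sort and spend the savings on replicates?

Best answer: Gut RORγt+ γδ cells that can make both cytokines are brought out better by IL-23 than by IL-12, so you risk discarding cells you want. Before deciding, repeat the stain after 3 hours in 40 ng/mL mouse IL-23 without monensin, followed by 3.5 hours with added PMA (50 ng/mL), ionomycin (750 ng/mL) and GolgiStop (1 µL/mL). Expect similar IFN-γ single producers but more double producers. This advantage has only modest support, so run 20 ng/mL IL-12 alongside. If double producers clearly exceed your monensin-only background, keep the IL-17-producing population.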